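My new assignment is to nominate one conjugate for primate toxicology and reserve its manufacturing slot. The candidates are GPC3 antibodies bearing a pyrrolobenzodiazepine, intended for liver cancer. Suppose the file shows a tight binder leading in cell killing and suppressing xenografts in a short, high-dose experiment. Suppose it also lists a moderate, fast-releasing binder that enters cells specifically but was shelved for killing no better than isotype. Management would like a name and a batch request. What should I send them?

The batch and the primate work both depend on having the right lead, and this file wouldn't establish that. With this target and payload, a moderate binder can look like isotype on cells and go on to control tumors at doses where they return under tighter binders. At high doses the difference disappears. Neither result in the file would tell me which candidate is better.

I need the shelved conjugate, the current leader and isotype together in one xenograft model, at equal molar doses and drug loading. I'll include a fully active dose and around a third of it, dropping further if they remain level. The informative dose is the one at which the leader starts losing control. Since tumors can take a month to come back, I'll budget six to seven weeks.

Tolerability needs its own assessment, as I can't nominate on efficacy alone. I'll send management that schedule, ask them to keep the slot provisional, and nominate whichever conjugate combines lasting low-dose control with acceptable toxicity.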